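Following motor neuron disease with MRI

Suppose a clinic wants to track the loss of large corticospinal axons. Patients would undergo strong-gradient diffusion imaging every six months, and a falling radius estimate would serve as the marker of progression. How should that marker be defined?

One repeatable number is insufficient. In healthy corticospinal tracts, spherical-mean and spherical-variance radii each reproduce well yet systematically disagree. Whether patients show this too needs checking. Variance alone is no safe substitute: simulated somas drop out, but simulated astrocytes and oligodendrocytes bias both radii upward.

At every visit, obtain both from coherent segments and examine paired differences and Lin's concordance. If disagreement outlasts synthetic-cylinder checks and plausible changes in diffusivity, follow both as effective MR radii, without ascribing the gap to axon loss or gliosis.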